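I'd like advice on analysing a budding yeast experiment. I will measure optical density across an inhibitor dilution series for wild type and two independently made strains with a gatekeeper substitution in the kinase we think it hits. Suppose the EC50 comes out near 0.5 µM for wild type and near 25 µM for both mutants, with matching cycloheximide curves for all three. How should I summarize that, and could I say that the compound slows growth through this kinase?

Calculate each mutant's EC50 divided by the wild-type EC50, because that ratio carries your conclusion. Your values would give about fiftyfold resistance, shared by independent strains and absent for cycloheximide.

These experiments are hard to read when a resistant enzyme leaves the cells equally or more sensitive. That happens with Plasmodium falciparum CDPK1, where the gatekeeper change also costs about half the enzyme's activity. Your strains would show a large, specific gain in resistance, which sensitization cannot create, so the standard interpretation holds without extra enzyme work.

Subtract the medium blank, scale each strain to its solvent control, and fit the curves using a time point before the untreated cultures saturate. Take the log of the mutant-to-wild-type ratio within each independent repeat, find the mean and its 95% confidence interval, and convert back to fold changes. Plot the cycloheximide ratios beside them. If the numbers fall as you suppose, state that the compound inhibits wild-type growth through this kinase.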